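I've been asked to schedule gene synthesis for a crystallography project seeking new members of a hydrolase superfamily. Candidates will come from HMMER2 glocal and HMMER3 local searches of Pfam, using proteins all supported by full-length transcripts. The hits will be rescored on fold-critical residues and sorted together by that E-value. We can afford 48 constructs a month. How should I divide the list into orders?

Broken gene models would be the usual fear, but the full-length transcripts largely dispose of that.

The schedule does, however, inherit a joint ranking of two differently selected sets. Where only high scorers get reported, even the mistakes tend to rank well on a related score.

HMMER3 prefilters for strong fragments, while glocal HMMER2 also reports poor full-length matches. That probably contributes to HMMER3's wrong-superfamily hits looking more significant after rescoring. Working down this list, I could spend early orders on wrong folds from HMMER3 while sound HMMER2 candidates wait.

Before booking anything, I need an empirical cutoff for each program, and should expect HMMER3's to be about 100 to 1,000 times stricter. I'll put SCOP sequences through both searches of the whole library, rescore the hits to wrong-superfamily models, and locate the values passing 1% and 10% of each program's reported negatives. After a check on held-out superfamilies, the first orders go to candidates meeting their own program's 1% cutoff, provisionally 1e-6 for HMMER2 and 1e-9 for HMMER3. Those meeting only the 10% cutoff go in later months.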